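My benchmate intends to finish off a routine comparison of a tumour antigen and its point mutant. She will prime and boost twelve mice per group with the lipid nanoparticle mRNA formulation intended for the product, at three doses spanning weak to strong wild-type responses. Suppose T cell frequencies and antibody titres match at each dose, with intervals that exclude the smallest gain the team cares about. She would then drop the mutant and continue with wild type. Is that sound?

Yes, her reading is sound. A tie is poor grounds for dropping a variant when it comes from adenoviral vaccination of mice. A variant that looks no better there, even over several doses, can induce stronger responses as mRNA or adjuvanted protein. Possible reasons include very high antigen output per transduced cell, the vector's own innate stimulation, a dose ceiling and the lack of a boost.

Her comparison already uses mRNA, in the formulation the team means to develop. There are no adenovirus-transduced cells and no adenoviral stimulation. The animals receive a boost, and the doses include ones at which wild type responds weakly, leaving room for a better antigen to show itself.

The rest is ordinary interpretation. She compares the constructs within one format, measures both T cells and antibodies, and has enough precision to exclude a worthwhile improvement. On those results, the mutation offers no useful gain in immunogenicity for this product. She should drop the mutant and continue with wild type.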